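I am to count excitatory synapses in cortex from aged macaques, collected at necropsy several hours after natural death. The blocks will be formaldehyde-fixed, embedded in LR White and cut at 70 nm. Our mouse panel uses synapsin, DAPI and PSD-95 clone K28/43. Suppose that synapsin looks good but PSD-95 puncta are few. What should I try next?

My whole count would rest on one binding site, in material with a different past from the material where the probe earned its reputation. A probe reports only the sites that it can reach and recognise. If something covers or changes them, an abundant protein looks rare.

Pull-downs of the protein α2δ1 show this. One antibody finds it with one partner and misses it with others, possibly because sugars cover its site, while an antibody against the protein's end finds it with all of them.

For me, the hours before fixation might spoil the site that K28/43 needs. I would undercount synapses and blame old age.

In human autopsy cortex this clone gives almost no specific signal, although it works in identically processed surgical and mouse tissue. Its siblings K28/77, K28/74 and K28/37 work in all three. The mechanism is untested, and for macaques I have only a suspicion. So before changing fixation or removing resin, I'll titrate those siblings beside K28/43 on serial sections from several of these animals. I'll look for puncta that span at least two sections and lie beside synapsin. If a sibling restores them, I'll use it throughout, and confirm any remaining deficit with a second working clone.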